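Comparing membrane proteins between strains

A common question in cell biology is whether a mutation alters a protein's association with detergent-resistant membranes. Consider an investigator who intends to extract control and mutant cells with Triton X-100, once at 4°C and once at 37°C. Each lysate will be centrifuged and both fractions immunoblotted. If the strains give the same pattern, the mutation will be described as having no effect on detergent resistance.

That conclusion requires a third extraction. Pelleting in the cold and dissolving in the warm classifies a protein as detergent resistant, but leaves open where in that 33-degree interval it dissolves. In Lotmaria passim, for example, acylated GFP reporters behave alike in wild-type and LpBBS2 mutant cells at both extremes. At 20°C they remain largely in the wild-type pellet but become soluble in the mutant, probably reflecting weaker raft association.

Extract the two strains side by side at 4°C, 20°C and 37°C, using equal cell numbers and detergent already at temperature. Resuspend each pellet in the original extraction volume, blot equal volumes of both fractions, and divide the pellet signal by the soluble signal. Cytosolic GFP, which should be soluble throughout, checks lysis in each strain.

For another organism or protein, 20°C is a starting value. Lower it if the protein has dissolved in both strains, and raise it if dissolution has begun in neither. Then fix the temperature, repeat with independent cultures, and report a reproducible shift as altered detergent resistance.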